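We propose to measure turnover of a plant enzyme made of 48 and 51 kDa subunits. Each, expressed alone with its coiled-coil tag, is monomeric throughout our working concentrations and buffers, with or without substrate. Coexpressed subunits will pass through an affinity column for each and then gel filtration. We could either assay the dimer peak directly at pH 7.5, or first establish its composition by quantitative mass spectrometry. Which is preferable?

The proposal identifies a complex by its size, so I asked what else could be that size. An unintended species in the expected position gets counted as the intended one, as when PCR in a polyploid plant copies a related locus and mimics an intact gene. With EGFR/HER2, even this thorough a purification can leave roughly one EGFR homodimer per heterodimer, and composition must be measured before activity is assigned.

Such a mixture, however, requires a subunit that pairs with itself. Both of yours remain single under the relevant conditions, tags included, so no rival dimer is available to share the peak. Take the first option. Pool the dimer fractions, determine their protein concentration, measure initial rates, and report turnover per heterodimer.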